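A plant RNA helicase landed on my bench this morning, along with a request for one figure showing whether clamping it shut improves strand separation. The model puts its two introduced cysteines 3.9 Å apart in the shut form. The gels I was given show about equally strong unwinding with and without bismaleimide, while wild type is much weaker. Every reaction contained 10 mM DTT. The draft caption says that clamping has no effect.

The 3.9 Å spacing is what catches my eye. Those thiols could join spontaneously and clamp the enzyme without any reagent, which would also explain why untreated mutant outperforms wild type. I cannot count on 10 mM DTT to undo that bond, so the gels may be comparing two locked samples.

I will make a new reference by reducing the mutant, removing the reductant and immediately adding bismaleimide. Then I will run it beside untreated mutant and wild type at 0, 10, 25, 50, 100 and 150 mM fresh DTT, sampling inside the first minute so that fast reactions remain distinguishable. If only the untreated mutant slows, a disulfide is likely, since DTT leaves the chemical bridge intact. If everything slows, I am seeing general inhibition.

I may have to exceed 50 mM, although that guide is too weakly supported to replace my own curve. The figure will use the mildest treatment that takes the untreated-to-crosslinked ratio to its floor, with DTT maintained in both reactions. Before rewriting the caption, I will confirm reduction by mass spectrometry after acid quenching and denaturing alkylation.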